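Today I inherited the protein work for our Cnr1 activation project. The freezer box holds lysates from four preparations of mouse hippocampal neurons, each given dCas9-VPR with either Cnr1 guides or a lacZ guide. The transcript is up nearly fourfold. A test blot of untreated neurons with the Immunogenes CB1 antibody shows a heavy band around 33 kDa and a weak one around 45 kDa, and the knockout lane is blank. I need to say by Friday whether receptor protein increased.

My instinct is to measure the heavy band, but disappearing in a knockout doesn't mean it grows with extra transcription. I should expect 33 kDa to stay flat and 45 kDa to climb roughly two- to fivefold. Boxing them together would bury that climb.

I'm committing to 45 kDa now. I'll find linear exposures for each band using dilutions, correct for loading, divide each by its own lacZ mean, and show both. Since not every lab sees this split, I'll also probe the lysates with another CB1 antibody.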